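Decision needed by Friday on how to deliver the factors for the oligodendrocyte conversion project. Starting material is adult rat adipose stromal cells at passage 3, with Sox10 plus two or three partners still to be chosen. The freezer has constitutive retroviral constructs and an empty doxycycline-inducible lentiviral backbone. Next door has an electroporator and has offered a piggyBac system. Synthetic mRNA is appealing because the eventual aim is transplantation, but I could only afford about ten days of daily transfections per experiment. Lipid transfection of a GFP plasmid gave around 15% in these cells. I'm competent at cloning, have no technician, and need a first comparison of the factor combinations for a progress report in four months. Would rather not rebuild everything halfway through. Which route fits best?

Use the doxycycline-inducible lentivirus, with one factor per vector. You can mix combinations freely, then withdraw doxycycline to test whether conversion is stable, which matters for transplantation.

1. This week, check whether the backbone carries rtTA, and obtain a separate rtTA virus if it doesn't.
2. In month one, clone the factors and a GFP control, growing plasmids in a recombination-deficient strain. Freeze plenty of early-passage cells. Meanwhile, use any relevant retroviruses to pilot the medium and staining.
3. In month two, titrate on your cells, starting at multiplicities of 2 to 10 with 4 to 8 µg/ml polybrene and 1 µg/ml doxycycline. Aim for at least 80% transduction, since that gives only about 40% of cells all four factors.
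4. In months three and four, run two overlapping comparisons. Score at four and six weeks, including wells taken off doxycycline for the last two. Rank by branched cells positive for myelin-associated glycoprotein (MAG), checked against vector-only and Sox10-only wells, because Sox10 alone induces O4 and these cells already have some MBP.

If cloning isn't finished by week six, use the retroviruses for the report, accepting that you can't switch them off. PiggyBac is the better alternative if virus production fails, provided it is inducible and your cells survive electroporation.

Save mRNA for the winning combination. Converts take three to four weeks to appear, so ten days is probably too short and a negative result would be uninterpretable. Add a day-ten doxycycline withdrawal arm now to see whether that window could be enough.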